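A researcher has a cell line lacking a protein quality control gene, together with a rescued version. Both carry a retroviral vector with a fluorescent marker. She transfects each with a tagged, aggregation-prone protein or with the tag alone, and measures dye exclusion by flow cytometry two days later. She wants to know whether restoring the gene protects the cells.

**1. What would most people calculate first?**

They would divide viability with the test protein by viability with the tag alone.

**2. How could that mislead her?**

Cells with poor quality control can die from expressing even a tag. Only the knockout's denominator then shrinks, lifting its ratio and concealing both its vulnerability and the rescue.

**3. What should she do?**

She should include wells given reagent without DNA and calculate V(construct) / V(reagent only) within each line, where V is the viable fraction. The tag gets this calculation too, and becomes an acceptable denominator only if it scores near one in both lines.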